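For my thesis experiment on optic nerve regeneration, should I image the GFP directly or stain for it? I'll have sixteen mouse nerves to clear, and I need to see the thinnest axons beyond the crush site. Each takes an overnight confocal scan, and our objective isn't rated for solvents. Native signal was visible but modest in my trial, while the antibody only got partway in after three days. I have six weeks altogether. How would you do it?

I'd stain, using a far-red conjugated anti-GFP nanobody. Modest native signal will probably miss the thinnest axons, and nanobodies penetrate much better than whole antibodies. A stable dye also matters when imaging takes at least sixteen nights.

Spend the first two weeks on spare nerves. Remove the sheath, delipidate in CUBIC reagent 1 for two to three days, wash well, then stain for five to seven days at room temperature with rocking, starting around 1:250 in blocking buffer with 0.5% Triton. Wash for a day, postfix for an hour and match overnight in an aqueous medium such as RIMS. Cut a cross-section near the crush, on the eye side, to confirm that staining reaches the centre.

If you can spare an unstained nerve, try 1% (w/w) Quadrol (EDTP, already in reagent 1) in its matching and mounting medium. It can modestly brighten native GFP and slow fading, but is unproven in RIMS, so recheck the refractive index and only skip staining if the finest axons show equally well throughout an overnight scan.

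Process the real nerves in week three and early week four, then scan, booking the microscope now. That's tight, so try mounting two nerves per night, cropping closely and using 1 to 2 µm steps. Hold stained nerves in PBS with azide, dark at 4 °C, and move each into RIMS the day before imaging. Keep settings identical and interleave the groups, blinded, so that any fading can't mimic a treatment effect.

If the centre is still unstained after the pilot, switch to 14 µm longitudinal cryosections with your existing antibody. You lose continuous 3D paths, but get well-accepted axon counts within your deadline.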